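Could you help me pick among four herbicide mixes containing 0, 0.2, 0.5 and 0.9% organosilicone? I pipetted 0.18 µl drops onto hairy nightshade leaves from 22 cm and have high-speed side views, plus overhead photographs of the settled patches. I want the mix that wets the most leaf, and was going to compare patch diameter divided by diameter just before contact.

That ratio could put your best mix last. Pipetted drops can carry bubbles, especially with more surfactant, which swell the diameter you divide by while adding no liquid.

Your volumes already match, so trace the overhead patches at a common settled time and rank by area, A. For a unitless score, divide √(4A/π) by the diameter calculated from volume, (6V/π)^(1/3), or 0.701 mm for your drops. Evidence on bubbles is limited, so look for them in your side views and check that the order holds among drops without any.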